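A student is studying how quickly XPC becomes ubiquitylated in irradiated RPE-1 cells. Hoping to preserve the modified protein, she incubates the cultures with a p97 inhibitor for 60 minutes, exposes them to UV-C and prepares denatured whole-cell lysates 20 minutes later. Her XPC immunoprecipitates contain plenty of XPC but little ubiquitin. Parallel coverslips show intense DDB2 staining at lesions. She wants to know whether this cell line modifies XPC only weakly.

**1. A sudden burst of ubiquitylation draws on a limited pool of free ubiquitin. What does that imply for her blot?**

Her pretreatment may have suppressed the response. Blocking p97, like blocking the proteasome, probably strands ubiquitin in older conjugates before UV arrives. The lost synthesis can exceed the gain from trapping, so she cannot yet blame the cell line.

**2. Does the intense DDB2 staining show that ubiquitylation worked?**

No. Staining reports how much protein is present. DDB2 can pile up on chromatin while bearing less ubiquitin.

**3. What should she do next?**

She should run a short, early time course without inhibitor, using denaturing lysis and nuclease digestion. Because laboratories disagree and depletion remains inferred, she should test pretreated cultures alongside, each condition with and without UV. She then divides ubiquitin signal by recovered XPC and sets unirradiated vehicle to 1. Stronger induction in vehicle implicates the drug. A parallel loss of DDB2 ubiquitylation, ideally with reduced free ubiquitin, would support general depletion.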